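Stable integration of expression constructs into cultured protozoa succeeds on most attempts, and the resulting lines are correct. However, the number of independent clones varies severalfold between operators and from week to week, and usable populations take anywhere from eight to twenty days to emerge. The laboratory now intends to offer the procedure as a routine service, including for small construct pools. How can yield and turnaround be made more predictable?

Standardise the cells going in and count independent clones from every transfection. Culture condition and handling are the likeliest sources of variation, and low yield itself delays recovery.

1. Use a frozen master bank, replace cultures every four to six weeks, and harvest within a narrow mid-log density range after two days of steady growth.
2. Fix the cell number and DNA amount, for example 5 to 10 µg of cleaned, fully linearised construct per cuvette.
3. Keep the buffer, program and cuvettes constant. Process samples individually, with under five minutes in buffer and immediate transfer to warm medium.
4. Reserve tested serum and drug lots, establish kill curves, and fix the recovery interval and selection density.
5. Include a reference construct and a mock in each run, and plate dilutions before appreciable division.

To locate the variation, have operators transfect the same culture and DNA side by side on three occasions. Differences within a day implicate handling, while shared shifts implicate cells or reagents.

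For pools, aim for 50 to 100 independent clones per construct, calculate cuvette numbers from your lower yields, and confirm representation by sequencing. If yield remains limiting, a recipient line with a nuclease-cut landing site is worth building. In Leishmania, homemade Tb-BSF buffer is then adequate for small pools, but for larger ones pilot the Lonza Basic Parasite Nucleofector kit, which can raise yield considerably further.

Quote three weeks plus validation initially, then tighten that after about twenty logged runs.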